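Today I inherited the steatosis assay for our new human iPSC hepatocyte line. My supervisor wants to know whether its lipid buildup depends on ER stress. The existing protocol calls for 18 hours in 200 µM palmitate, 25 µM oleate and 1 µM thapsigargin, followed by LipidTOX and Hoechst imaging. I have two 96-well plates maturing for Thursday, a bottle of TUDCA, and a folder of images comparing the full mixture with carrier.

Much of the lipid in a heavily loaded hepatocyte would be there without any added stressor. In our mixture, erasing everything thapsigargin does might remove less than half the signal. Worse, chaperone rescue can vanish altogether at 200 µM palmitate while remaining visible at 0 to 50 µM, for reasons that are only partly understood. Simply adding TUDCA to our protocol could hand me a false negative.

So palmitate has to vary. I will use 0, 50, 100 and 200 µM and commit now to the first two as my main tests. Oleate stays at 25 µM, or thapsigargin will make too little fat to rescue.

Every level needs wells with and without 1 µM thapsigargin, each with and without 500 µM TUDCA given first. That makes sixteen groups. With carrier, TUDCA alone and thapsigargin alone, I have nineteen, and triplicates fill 57 wells.

From the images I need three per-cell values at each level: fatty acids only (F), plus thapsigargin (S), and plus both drugs (R). Then (S − F)/S tells me what share the stressor supplies, and (S − R)/(S − F) tells me how much of it TUDCA prevents. If S and F nearly coincide, that last number is mostly noise. I will also look for lost nuclei and for any TUDCA effect on fatty acids alone.

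The second plate goes to CHOP and spliced XBP1 at around 4 hours, as those transcripts may have subsided by imaging time. If TUDCA fails to lower them, I cannot read much into flat lipid values.

The expected cutoffs rest on a single donor, dose and time point, so Thursday is a pilot. I will take the lowest load that clearly separates S from F into fresh differentiations. If rescue holds only there, I will claim an ER stress contribution at that load, noting that TUDCA does other things too.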